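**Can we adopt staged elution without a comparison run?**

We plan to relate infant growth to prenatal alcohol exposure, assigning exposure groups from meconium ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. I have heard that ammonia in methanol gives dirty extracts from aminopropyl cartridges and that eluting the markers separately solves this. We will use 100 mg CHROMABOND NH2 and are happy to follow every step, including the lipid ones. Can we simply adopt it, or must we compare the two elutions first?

Yes, adopt it. Meconium on CHROMABOND NH2 is exactly where the full procedure is established. Expect recoveries of about 90% or more and quantification limits of a few ng/g or lower. Ammonia in methanol looks excellent with standards, but the large interferences it leaves in meconium could put infants in the wrong exposure group.

Make your solutions fresh, by volume.

1. Homogenize 200 mg of meconium in 0.5 mL methanol with deuterated standards. Extract with 1 mL hexane, centrifuge, and save the hexane layer. Mix 1 mL acetonitrile into the remainder and centrifuge again.
2. Condition the cartridge with 1 mL hexane, load the saved layer, and elute the fatty acid ethyl esters with 1 mL dichloromethane.
3. Recondition with 1 mL methanol followed by 1 mL of 1% formic acid in water.
4. Apply the acetonitrile/methanol supernatant, rinse with 1 mL methanol, and vacuum dry for 3 minutes.
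5. Elute EtS with 1 mL of a 5:95 mixture of 25% ammonium hydroxide and acetonitrile. Experience at the bench is that this leaves EtG and the impurities on the sorbent.
6. Send 1 mL of 1% formic acid in methanol to waste to clear the impurities, followed by 1 mL methanol. Dry for another 3 minutes.
7. Elute EtG into a second vial with 1 mL of 3% formic acid in methanol.
8. Dry each fraction on its own under nitrogen at 50 °C. Pooling them wet makes ammonium formate, which may reduce your signal. Combine the residues in 100 µL of 0.1% aqueous formic acid.

A side-by-side run with spiked matrix is needed when someone changes the sorbent or matrix, or omits the hexane and dichloromethane steps, and you are doing none of those things. Matrix effects can still top 20%, so prepare your calibrators in blank meconium and go ahead with the procedure as written.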